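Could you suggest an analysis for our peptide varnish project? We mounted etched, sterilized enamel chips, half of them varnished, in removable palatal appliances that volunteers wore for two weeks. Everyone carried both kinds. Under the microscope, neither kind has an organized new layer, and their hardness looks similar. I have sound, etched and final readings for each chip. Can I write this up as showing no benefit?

Yes, provided the usual paired analysis agrees. I would distrust a negative from a strongly supersaturated bath, where spontaneous deposits can probably swamp guided growth. Your chips spent two weeks in the mouth, so that concern does not apply.

Compute (final − etched)/(sound − etched) for every chip. Average by treatment within each volunteer, subtract unvarnished from varnished, and report the mean difference with its 95% confidence interval. If that excludes a worthwhile gain, conclude that the varnish gave no useful repair over this period. A wide interval means the result is inconclusive.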